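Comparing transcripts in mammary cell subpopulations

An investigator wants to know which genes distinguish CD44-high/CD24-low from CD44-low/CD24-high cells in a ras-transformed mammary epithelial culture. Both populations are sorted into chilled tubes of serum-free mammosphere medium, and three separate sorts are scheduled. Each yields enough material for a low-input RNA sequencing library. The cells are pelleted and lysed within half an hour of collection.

Most workers would simply extract the RNA and compare the fractions as sorted, and here they would be right. Mammosphere medium becomes troublesome during adherent expansion, when stem-like cells can give rise to CD24-high epithelial cells within two weeks and non-stem cells perish. Supplemented medium containing 10% serum is preferred for such growth. Half an hour in a cold tube allows neither attached growth nor new progeny, so the collection medium can stay. Reports of phenotype stability vary among laboratories; confirm purity and viability on an aliquot, then proceed with sequencing.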